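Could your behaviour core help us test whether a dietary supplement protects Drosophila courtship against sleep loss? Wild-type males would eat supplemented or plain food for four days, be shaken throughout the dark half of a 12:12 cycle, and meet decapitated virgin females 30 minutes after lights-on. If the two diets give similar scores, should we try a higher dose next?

Any test of protection depends on the challenge harming the unprotected group. When the challenge is too short, or is read at an hour that hides its effect, useful and useless treatments look alike. Your plain-food males will probably court normally, so you could discard a good supplement at any dose.

Change the schedule first. Shaking through the night alone (ZT12-ZT0) largely spares morning courtship, for reasons still unsettled. Moving it to ZT16-ZT4 reduces courtship, and sixteen hours cause a severe deficit. We would use ZT12-ZT4 at 15 seconds per minute, with undisturbed males on both diets, and test 30 minutes later.

We would also shake males over ZT20-ZT4 at 30 seconds per minute, giving equal total shaking and the same finish. They should court much better if the deficit you hope to prevent comes from prolonged sleep loss.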